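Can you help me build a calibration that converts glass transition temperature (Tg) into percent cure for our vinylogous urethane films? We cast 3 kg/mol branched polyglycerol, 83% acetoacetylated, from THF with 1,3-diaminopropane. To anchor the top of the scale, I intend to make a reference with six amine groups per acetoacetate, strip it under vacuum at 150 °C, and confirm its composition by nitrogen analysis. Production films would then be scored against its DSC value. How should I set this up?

Your reference at six amine groups per acetoacetate is well past the feed that gives the highest Tg. With this polymer, 1,3-diaminopropane lowers Tg at feeds of 2.4 or more, even after stripping. Your top anchor would be too low, inflating the cure scores and putting good films above 100%. Nitrogen analysis would miss the problem, because it stays near one per acetoacetate throughout the fall.

For new formulations, the default is 2,2′-(ethylenedioxy)bis(ethylamine) or Jeffamine D230 at a feed of 1.2. Both plateau, but roughly 50 to 70 °C below your diamine's maximum, so neither can anchor your scale.

Make the reference at 1.2 with your own diamine:

1. Dissolve 83 mg of polymer in 9.6 mL of THF, and add 24 µL of 1,3-diaminopropane in 288 µL of THF.
2. Cast, evaporate overnight, and cure under vacuum for 1 hour at 85 °C.
3. Strip under vacuum at 150 °C for 15–60 minutes.
4. Read Tg from the second DSC heating at 10 °C/min.

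Hold production at 1.2 too, and score each batch against this reference, labeling the top of the scale "highest attainable Tg" in place of "100% cure".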